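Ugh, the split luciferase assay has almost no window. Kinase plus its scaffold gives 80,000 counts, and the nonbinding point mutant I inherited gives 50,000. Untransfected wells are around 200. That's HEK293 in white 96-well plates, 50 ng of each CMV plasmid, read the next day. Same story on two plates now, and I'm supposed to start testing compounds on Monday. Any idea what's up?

My bet is overexpression. At 50 ng of each CMV plasmid, the proteins can be abundant enough to drive weak binding or fragment complementation on their own. You have signal to spare, so try 0.1, 0.5, 2 and 10 ng of each, topped up to 100 ng with empty vector, with wild type and mutant side by side. Include an unrelated protein fused to the same fragment if you have one. Pick the best ratio that still gives a few thousand counts.

That plate also tests the next suspect, a mutant that still binds. If it stays high while the unrelated control drops, you need a more disruptive mutation or an interface deletion. Send the inherited plasmid for sequencing today, and blot both versions, since higher mutant expression could hide a real difference.

If all the pairs stay close at low DNA, tag geometry is probably limiting the specific signal, so try the other N- and C-terminal orientations. A weaker promoter such as HSV-TK helps if tiny DNA amounts prove noisy.

Start compounds on Monday only if a replicate plate gives a Z′ of about 0.5 or better at your final DMSO concentration. Transfect in bulk before plating to reduce scatter, and counterscreen against intact luciferase, because enzyme inhibitors and toxic compounds both look like hits.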